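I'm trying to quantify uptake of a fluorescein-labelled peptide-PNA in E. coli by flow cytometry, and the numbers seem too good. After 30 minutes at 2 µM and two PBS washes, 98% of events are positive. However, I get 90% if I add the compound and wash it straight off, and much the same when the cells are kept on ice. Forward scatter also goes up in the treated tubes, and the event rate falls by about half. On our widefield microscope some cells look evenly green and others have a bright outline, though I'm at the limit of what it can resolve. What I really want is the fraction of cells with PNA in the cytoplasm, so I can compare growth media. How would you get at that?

Most of your signal is probably surface-bound conjugate, given the immediate-wash and ice results. Higher scatter with fewer events suggests clumping too. For cytoplasmic delivery, I'd use an antisense reporter.

1. Use a strain with inducible chromosomal red fluorescent protein and target its start codon with a PNA on the same carrier. Treat with 0.5 to 4 µM for 30 minutes in each medium.

2. Wash twice with heparin at about 1 mg/mL or 0.5 M NaCl to strip surface material. Check microscopically that the clumps disperse, and lower the dose if they don't.

3. Induce in one common medium, allow the protein to mature, and score the fraction silenced against scrambled and immediate-wash controls from each medium. Exclude damaged cells with a spectrally separate dead stain. This counts cells receiving an effective dose.

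If you need to keep your present compound, strip as above, then read with trypan blue at about 0.1% to quench external fluorescein. The immediate-wash control should fall close to unstained cells; if it doesn't, add a brief trypsin treatment. Read everything in the same buffer, since fluorescein is pH-sensitive.

That approach is quicker for ranking media, but it also counts periplasmic material and cleaved label, which widefield imaging won't reliably distinguish. Confirm your best and worst media with the reporter.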